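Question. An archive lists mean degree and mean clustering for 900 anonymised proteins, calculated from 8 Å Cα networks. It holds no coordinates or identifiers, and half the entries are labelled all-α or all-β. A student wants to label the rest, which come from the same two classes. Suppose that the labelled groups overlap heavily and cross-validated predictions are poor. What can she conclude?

Model answer. These summaries depend on a distance threshold, and a wide one can conceal real differences. Indeed, the classes overlap at 8 Å yet separate near 5.5 Å, probably because sheets then form few triangles. That would mislead anyone judging the averages in general.

Her question, however, concerns only the stored numbers. Without coordinates or identifiers, no other network can be built, so success at another cutoff cannot change her answer. She should accept the ordinary reading, that these values do not support reliable labelling. She should report the cross-validated accuracy for each class and leave the remaining entries unassigned.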